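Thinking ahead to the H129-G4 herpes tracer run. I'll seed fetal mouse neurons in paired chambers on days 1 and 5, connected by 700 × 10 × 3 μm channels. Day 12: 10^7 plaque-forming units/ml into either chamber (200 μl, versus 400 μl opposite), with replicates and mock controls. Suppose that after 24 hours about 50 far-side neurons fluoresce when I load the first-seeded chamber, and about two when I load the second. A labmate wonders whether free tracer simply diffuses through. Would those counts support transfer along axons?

I'll first put rough numbers on diffusion. A herpes virion about 200 nm across diffuses at roughly 2–3 μm² per second, so crossing 700 μm takes around a day. At 10^7 infectious units per ml, even steady diffusion through an empty 30 μm² channel would deliver only about 0.1 unit per day. A hundred channels would pass about ten at most, and late arrivals would have no time to produce fluorescence.

That also ignores the opposing flow. The extra 200 μl should give a head of a few millimetres, driving roughly tens of micrometres per second towards the loaded chamber in an open channel. Diffusion manages only about 0.004 μm per second over that distance, so flow wins even if axons slow it a hundredfold. Could the head run out? Each channel passes roughly 0.05 μl per day, so even several hundred would move only a modest part of the 100 μl needed to equalise the volumes. Free virus should also leak similarly in either direction, which fits poorly with 50 versus two.

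Next I check whether 24 hours is long enough. Axonal transport at roughly 1 μm per second covers the channel in minutes to an hour or so. Allowing roughly 10–12 hours for replication and several more for reporter expression in the receiving cell, transfer fits within the window. The four-day head start also gives the first-seeded neurons more opportunity to occupy the channels, which would explain the asymmetry.

So yes, I would take those counts as support for transfer along axons, with free diffusion a very unlikely explanation. They fit predominantly anterograde spread from the first-seeded neurons, and the two cells in the reverse test could reflect occasional terminal uptake or a few axons growing the other way. The counts alone would not prove that transfer occurs strictly at synapses.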